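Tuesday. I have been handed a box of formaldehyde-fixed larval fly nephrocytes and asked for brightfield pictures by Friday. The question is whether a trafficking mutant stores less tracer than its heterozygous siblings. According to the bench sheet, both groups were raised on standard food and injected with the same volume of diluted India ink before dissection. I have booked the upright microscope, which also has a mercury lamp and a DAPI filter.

Do these need any UV before I photograph them? That would matter with silver-fed larvae, whose inclusions can stay yellowish until an equal, timed exposure browns them. But the tracer here is India ink. Carbon is black from the outset and has no light-driven development to undergo, so the lamp would add nothing. I will go straight to ordinary brightfield, set the exposure on a sibling control and keep it for both genotypes. Then I will take focus stacks and compare the fraction of each cell occupied by ink.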